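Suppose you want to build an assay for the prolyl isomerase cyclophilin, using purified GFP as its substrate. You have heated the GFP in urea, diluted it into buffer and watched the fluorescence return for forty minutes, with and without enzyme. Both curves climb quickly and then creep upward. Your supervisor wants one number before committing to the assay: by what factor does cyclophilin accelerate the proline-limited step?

That factor depends on picking the right phase, and the slowest one may not be folding. Purified GFP can apparently contain immature molecules that refold and then make their chromophore, typically supplying 10–20% of recovery. Mistake that for the proline step and your uncatalyzed rate is roughly eightfold too low, and a working enzyme could look inactive. Leaving it out of the fit should also drag the slow folding rate down.

First, collect longer traces. Denature for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, and dilute 100-fold at 25 °C. Read at least every 25 seconds initially, and continue for about five maturation half-times, roughly three hours or more. Correct for bleaching with undenatured protein.

Second, measure maturation in your own variant. Repeat the denaturation with 5 mM dithionite, dilute into the same aerated buffer without dithionite, and fit F = A[1 − exp(−kmat·t)].

Third, fit the unreduced traces to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 free. Without enzyme, expect rates near 1.5, 0.15 and 0.02 per minute. Drop the third term if the data do not support it.

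Fourth, compare k3 with kmat. Agreement within uncertainty assigns that phase to maturation, while disagreement sends you looking for aggregation or trapped intermediates. If kmat lies close to k2, fix k3 at kmat and treat the amplitudes cautiously.

Fifth, given a match, report folding fractions as A1/(A1 + A2) and A2/(A1 + A2), and maturation as A3/(A1 + A2 + A3). Say whether your yield includes A3.

Now divide k2 with enzyme by k2 without it. That is your supervisor's number, because k2 is the phase conventionally assigned to proline isomerization. Remember that the immature population is inferred from matching rates. You can test it by removing oxygen, which should suppress the third phase.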